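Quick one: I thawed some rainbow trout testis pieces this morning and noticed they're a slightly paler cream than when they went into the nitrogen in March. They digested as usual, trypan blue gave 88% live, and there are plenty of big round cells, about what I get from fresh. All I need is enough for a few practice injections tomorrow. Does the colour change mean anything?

No, a slightly paler cream is nothing to worry about. Tissue often loses a little colour as residual blood washes out into the cryoprotectant and rinses. A normal digestion, 88% viability and your usual yield of big round cells are much better guides, and they all look good.

Keep the suspension at about 4 °C overnight in L-15 with some serum, or your usual holding medium. Tomorrow, resuspend it gently, recheck viability and pass it through a roughly 40 µm mesh just before loading so that clumps don't block the needle.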